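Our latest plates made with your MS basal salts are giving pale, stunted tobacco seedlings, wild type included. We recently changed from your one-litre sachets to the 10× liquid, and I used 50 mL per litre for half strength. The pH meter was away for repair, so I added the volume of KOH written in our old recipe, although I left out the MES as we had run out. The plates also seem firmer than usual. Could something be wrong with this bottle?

The bottle is probably fine, and the likeliest cause is that the medium's pH is too high. Your dilution is correct, but most of the KOH in your old recipe was there to neutralise the MES. Without MES, the same volume can push the pH well above 5.7, making iron and other micronutrients poorly available. That would give pale, stunted seedlings in every genotype, and agar also tends to set firmer at higher pH.

To check, press a narrow-range pH strip onto an unused plate, moistened with a drop of deionised water if necessary. A reading around 6.5 or above would support this explanation.

For the next batch, keep to 50 mL per litre and adjust to pH 5.7 before adding agar, using a borrowed meter or strips. Add 0.1 M KOH dropwise, because unbuffered medium overshoots easily. Tobacco grows well without MES, so you needn't wait for it. When it arrives, return to your usual amount, typically 0.5 g per litre, and measure the pH again.

If the plates turn out to be at the right pH, check that the label says complete basal salts, since macronutrient and micronutrient solutions are also sold as separate 10× stocks. Then look for cloudiness or sediment, as precipitation can remove iron from solution. It is also worth confirming that the agar type and amount haven't changed.

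Should the problem persist, sow wild type on medium from this bottle alongside medium from a sachet or another lot, both at pH 5.7. If only this bottle gives poor growth, or it contains a deposit, send us the lot number, storage details and photographs so we can investigate.

Your current seedlings may well green up within a week if moved to fresh plates, but resow for anything you plan to measure.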